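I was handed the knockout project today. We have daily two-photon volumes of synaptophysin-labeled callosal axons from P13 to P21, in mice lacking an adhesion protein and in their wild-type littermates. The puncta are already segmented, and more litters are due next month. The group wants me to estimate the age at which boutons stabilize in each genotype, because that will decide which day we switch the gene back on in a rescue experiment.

My first thought was to match puncta overnight and find where turnover levels off. But puncta this young relocate, split and merge in minutes, and I would score each relocation as a loss and a gain. Travel falls with age, so my "stabilization day" might simply mark reduced movement. If the knockout alters transport, I could also report a delay in stabilization that does not exist. Keeping only large puncta won't protect me, since they move too.

From the existing volumes I'll take density and its net change, 100 × (D₂ − D₁)/D₁, plotting each field and grouping by mouse. A plateau will only tell me that gains and losses balance.

For the new litters, I'll request stacks every 30 seconds for 30 minutes, at several ages in both genotypes. These will give the fractions of small and large puncta moving within five minutes, plus splitting and merging rates.

The size of the daily inflation hasn't been measured, so I can't subtract it. I'll propose a rescue day from the density curves and movies together, and explain that neither measures synapse lifetime.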